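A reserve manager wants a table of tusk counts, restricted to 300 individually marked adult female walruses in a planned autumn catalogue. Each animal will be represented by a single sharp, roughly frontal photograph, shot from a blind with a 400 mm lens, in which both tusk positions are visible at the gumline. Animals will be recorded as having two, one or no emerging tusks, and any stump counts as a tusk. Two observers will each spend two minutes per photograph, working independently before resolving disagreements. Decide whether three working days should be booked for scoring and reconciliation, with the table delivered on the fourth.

Three hundred photographs at two minutes each take 600 minutes, or ten hours per observer. Working in parallel for five hours a day, the two observers finish in two days with room for breaks, leaving the third for reconciliation.

Is one day enough for that? If they disagreed on a tenth of the animals and discussed each for five minutes, they would need two and a half hours. Even disagreement on a fifth, which seems pessimistic for so simple a classification, would take five hours.

What might differ between photographs, other than tusk number, and change a score or slow it down? Head angle, mud or a neighbouring animal could make a present tusk look absent. Here, though, every image must be sharp and roughly frontal, with both positions visible at the gumline. Distance and perspective will alter apparent length, but a count does not depend on length.

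The animals also differ in wear and breakage. Could one observer call a badly broken tusk present while the other calls it missing? The rule that any stump counts settles that. A tusk broken below the gum would look like one that never grew, but both are correctly recorded as not emerging. An occasional stump nearly flush with the gum may need discussion, which the third day allows.

Could age or repeated sightings distort the table? Calves with unerupted tusks are excluded because all the animals are adult females, and individual marks with one photograph apiece prevent double counting. Marked females might differ from the wider herd, but the manager has asked only about these 300, so no extrapolation is involved.

The remaining work is to total three categories from the agreed scores, which takes very little of a fourth day. Book the three working days for scoring and reconciliation, and deliver the table on the fourth as proposed.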